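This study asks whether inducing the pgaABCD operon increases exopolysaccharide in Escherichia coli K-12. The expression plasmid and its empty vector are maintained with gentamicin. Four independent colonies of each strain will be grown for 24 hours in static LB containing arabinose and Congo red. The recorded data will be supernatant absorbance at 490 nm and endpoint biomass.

Selection will end with the overnight cultures. Gentamicin can precipitate Congo red, which would be scored as binding. An antibiotic-matched blank would neither restore the soluble dye nor account for any effect of cells on precipitation.

Overnights will therefore be pelleted, resuspended in antibiotic-free LB and diluted to OD600 0.05 in LB with arabinose and 40 µg/mL dye. No assay culture or control will receive gentamicin. After incubation, pellicles will be dispersed and tubes centrifuged at 14,000 × g for five minutes.

The primary outcome will be percent bound, 100 × [1 − (S − B)/C]. S, B and C are the readings against LB for the sample, its dye-free counterpart and cell-free dye medium. Values will be normalized to biomass if growth differs.

Because the interference has not been quantified, a cell-free pilot will test each additive for red sediment or lost absorbance. Plasmid retention will be estimated as endpoint colony counts on gentamicin divided by counts without it. Substantial or unequal loss will prompt a shorter incubation, since it could understate the operon's effect.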